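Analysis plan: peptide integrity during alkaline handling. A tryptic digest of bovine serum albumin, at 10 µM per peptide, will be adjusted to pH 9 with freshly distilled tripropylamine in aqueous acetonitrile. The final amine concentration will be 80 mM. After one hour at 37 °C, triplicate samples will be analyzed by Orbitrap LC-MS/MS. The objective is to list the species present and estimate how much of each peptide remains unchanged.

Expected species. We will allow for each peptide and its +40.031 Da N-terminal Schiff base. Tripropylamine can contain propionaldehyde despite distillation, so assuming no reaction could overstate the unchanged fraction. A rough, indirect aldehyde fraction of 0.05–0.07% implies 40–56 µM, which exceeds each peptide's concentration but does not predict conversion.

Preparation. The working reagent will receive n-propylamine at 8 mol% of the tripropylamine and stand for 20 minutes at room temperature before digest is added. This scavenges the aldehyde. Aqueous solutions will be prepared that day because they may worsen on standing.

Identification. Searches will include C₃H₄ as a variable N-terminal addition. Assignment will require accurate mass, displaced b ions and unaffected y ions.

Controls. Pretreated samples will be compared with untreated-reagent and amine-free samples. Adducts confined to untreated reagent will be attributed to it. Digest spiked with propionaldehyde will confirm detectability.

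Reporting. We will give adduct signal as a share of both forms combined. Little is known about yields at this concentration, which may be low, and workup may reverse some adduct.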